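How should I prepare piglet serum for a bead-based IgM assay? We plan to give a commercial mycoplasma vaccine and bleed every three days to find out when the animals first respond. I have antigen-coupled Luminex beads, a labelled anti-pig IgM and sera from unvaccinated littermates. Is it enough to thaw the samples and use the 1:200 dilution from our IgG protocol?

It may not be. In mouse bead assays, complement lowers unheated serum signals roughly two- to tenfold at 1:20, hiding weak IgM while strong samples stay positive. Dilution recovers abundant IgG but not that IgM.

This isn't established for pigs or your antigen, and results differ between labs, so check first. Heat portions of early bleeds and littermate negatives once at 56°C for 30 minutes. Run them at 1:20 beside unheated portions at 1:200 on one plate. If heating separates early bleeds from matching negatives better, use it throughout, with cutoffs from heated negatives.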